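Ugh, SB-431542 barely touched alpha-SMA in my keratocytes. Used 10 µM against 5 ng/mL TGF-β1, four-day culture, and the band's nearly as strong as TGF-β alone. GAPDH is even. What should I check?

I'd suspect the inhibitor stock first, because 10 µM SB-431542 should comfortably block 5 ng/mL TGF-β1. Make a fresh 10 mM stock in dry DMSO, check that it dissolves fully, and freeze single-use aliquots. Next comes timing: add it 30 to 60 minutes before TGF-β, and replace both together every 48 hours.

The other likely explanation is that the cells were already myofibroblasts, especially if expanded in serum or plated sparsely. Existing alpha-SMA disappears slowly, so the inhibitor prevents induction much better than it reverses it. A strong band in untreated cells would give this away. In that case, use earlier, denser cultures kept serum-free, or freshly isolated keratocytes.

The quickest test is a phospho-SMAD2 blot after one hour of TGF-β, comparing untreated cells, TGF-β with DMSO, and TGF-β with old or fresh inhibitor. If only fresh inhibitor works, it was your stock. If both work, look at replenishment and baseline alpha-SMA. If neither does, try a new lot or 1 µM A-83-01.

Before any of that, take a shorter exposure of your blot, since saturated bands can hide a large difference and make GAPDH look even. Around 2 to 5 µg of lysate is usually plenty for alpha-SMA. When you repeat the culture, include day 0 and inhibitor-only samples so you can see how much was there to begin with.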